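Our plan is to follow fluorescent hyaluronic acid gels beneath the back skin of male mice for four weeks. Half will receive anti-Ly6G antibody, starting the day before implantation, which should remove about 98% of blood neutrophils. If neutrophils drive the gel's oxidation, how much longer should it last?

Your percentage describes one compartment, and the work happens in another. Wherever a treatment reaches fewer cells than assumed, their contribution is underestimated. Dosing only a nursing mouse with doxycycline labels too few cells in her pups, probably because milk carries too little, and the traced lineage seems smaller than it is.

In your gels, neutrophils can be at roughly a sixth of normal by day ten, which probably provides ample oxidant. Expect only a day or two of extra half-life, even if your hypothesis is right.

That result wouldn't show that other cells do the work. Count neutrophils in explants early and near the control half-life. Before calling them dispensable, test matched gp91phox-deficient mice, whose missing oxidative burst essentially halts degradation, and check whether breakdown resumes with neutrophil return after irradiation and stem cell transplantation.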